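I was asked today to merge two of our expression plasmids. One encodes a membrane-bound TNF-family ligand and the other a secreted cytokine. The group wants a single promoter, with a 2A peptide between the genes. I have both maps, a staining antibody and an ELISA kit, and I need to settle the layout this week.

Most people would start with the cytokine, sparing the ligand's binding end the 2A remnant. But this ligand is type II, and placing it second could nearly erase surface display while my ELISA looked fine. I will therefore lead with the ligand, keeping its anchor and dropping its stop codon, then add 2A and the cytokine with its own signal peptide. Support for this comes from just one pair, so I will also build the reverse and stain intact cells from both, using our separate plasmids as the reference.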